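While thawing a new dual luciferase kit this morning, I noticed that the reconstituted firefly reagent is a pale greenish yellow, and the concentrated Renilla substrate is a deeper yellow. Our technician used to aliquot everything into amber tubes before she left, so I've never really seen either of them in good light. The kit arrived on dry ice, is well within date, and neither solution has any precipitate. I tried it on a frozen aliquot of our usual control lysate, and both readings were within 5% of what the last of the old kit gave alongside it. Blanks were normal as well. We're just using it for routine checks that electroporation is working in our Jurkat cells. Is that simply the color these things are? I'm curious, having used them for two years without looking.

Yes, that's simply their color. The firefly reagent contains luciferin, which is a pale greenish yellow in solution. The Renilla substrate is coelenterazine, which is a stronger yellow as a concentrate and looks much paler once diluted. Both absorb some violet or blue light, hence the tint, and both are light sensitive, hence your technician's amber tubes.

With matching control readings and normal blanks, your kit is fine. Freeze the spare firefly reagent in single-use aliquots at minus eighty, dilute the Renilla substrate fresh on the day, and carry on as usual.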